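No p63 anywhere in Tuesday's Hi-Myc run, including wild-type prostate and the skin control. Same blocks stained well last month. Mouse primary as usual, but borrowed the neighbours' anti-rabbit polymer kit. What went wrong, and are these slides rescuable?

The borrowed kit is almost certainly the cause. An anti-rabbit polymer won't bind your mouse primary, so everything comes out blank, including the skin. Check that the label says rabbit only. The slides are very likely rescuable, since there is no DAB deposit covering the antigen.

Soak off the coverslips in xylene, letting them slide free, and rehydrate through graded ethanols to buffer. The haematoxylin can stay. Repeat your usual retrieval, shortened to about ten minutes if the sections look fragile, then block and reapply the p63 primary, since the original may not have survived mounting. Follow with anti-mouse polymer, DAB and a light counterstain, keeping any mouse-on-mouse block you normally use. If the slides never left buffer, you can go straight to the correct polymer.

Try the skin and one wild-type slide first, alongside a freshly cut skin section. You should see strong basal nuclei. If only the fresh section stains, recut from the blocks. If that fails too, or the kit turns out to detect both species, mix a drop of polymer with working DAB. It should brown quickly, and if it does, try a fresh primary aliquot and retrieval buffer.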